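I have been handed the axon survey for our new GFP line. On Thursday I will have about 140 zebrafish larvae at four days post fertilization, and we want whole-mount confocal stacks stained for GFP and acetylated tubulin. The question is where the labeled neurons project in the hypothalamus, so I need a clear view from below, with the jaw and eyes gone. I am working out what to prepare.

I must choose before fixing, because paraformaldehyde and forceps would cost me about twelve hours of dissection. Instead, I will fix the anesthetized larvae overnight at 4°C in 2% trichloroacetic acid (TCA) in PBST (PBS, 1% Triton X-100). After washing, I will rock them in 1 mg/mL collagenase in PBS for 10–20 minutes, rinsing with PBST once they start disintegrating. Gentle swirling then frees intact brains together. Both my stains work afterward, although some antigens and bright-field detail suffer. Since recovery is unquantified, I will try a few larvae first.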